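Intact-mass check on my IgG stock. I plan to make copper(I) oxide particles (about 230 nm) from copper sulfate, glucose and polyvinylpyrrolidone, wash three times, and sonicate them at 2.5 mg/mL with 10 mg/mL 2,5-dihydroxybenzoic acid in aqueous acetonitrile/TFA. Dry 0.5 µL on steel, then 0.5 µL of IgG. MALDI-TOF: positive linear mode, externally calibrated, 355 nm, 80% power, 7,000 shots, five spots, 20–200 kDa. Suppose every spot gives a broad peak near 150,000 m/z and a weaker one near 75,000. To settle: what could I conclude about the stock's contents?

Intact IgG is roughly 150 kDa, and MALDI gives mostly singly charged ions with some doubly charged ones. A main peak near 150,000 and a weaker one at half that value fit this pattern. Glycoforms, adducts and linear-mode resolution account for the breadth.

Could the particle matrix produce these peaks itself? DHB and copper clusters fall mostly below a few thousand m/z, while a whole 230 nm particle weighs roughly tens of billions of daltons. Any polyvinylpyrrolidone surviving three washes is polydisperse and would give at most a smear. None of these would plausibly yield two peaks at IgG's two expected positions, so matrix background does not change the reading.

Half-antibody would overlap the 75,000 signal, but that peak is expected without it and is no evidence of breakdown. Peak heights also do not measure purity.

I could conclude that the stock contains a protein of about 150 kDa, consistent with intact IgG, seen as [M+H]⁺ and [M+2H]²⁺.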